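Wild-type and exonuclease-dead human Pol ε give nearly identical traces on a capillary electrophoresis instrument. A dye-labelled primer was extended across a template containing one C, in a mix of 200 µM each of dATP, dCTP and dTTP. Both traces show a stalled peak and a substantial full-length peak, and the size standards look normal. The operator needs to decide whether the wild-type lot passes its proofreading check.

Retest before rejecting the lot. Healthy Pol ε can traverse C as readily as exonuclease-dead enzyme, mostly by incorporating A, whichever detector you use. Substitute a single-A, single-G or single-T template and drop its complementary dNTP. Keep the rest at 200 µM, with activity-matched enzymes and a several-hundredfold DNA surplus. From peak areas, compute 100 × full-length / (full-length + stalled). Wild type should now score lower. This pattern has not held in every lab, so verify it with a trusted lot. If bypass stays high, test mismatched-primer excision without dNTPs.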